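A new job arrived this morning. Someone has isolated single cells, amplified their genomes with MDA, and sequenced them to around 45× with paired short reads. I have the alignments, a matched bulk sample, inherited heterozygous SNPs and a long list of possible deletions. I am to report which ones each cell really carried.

My instinct is to demand that every read on the affected haplotype show the deletion. That would cost me nearly a third of the real ones, because bad mapping and clipping disguise junction reads as reference.

I will first rescore reads against each breakpoint's clipped consensus and require two supporters. At each linked SNP, one dissenting read on the deletion haplotype is acceptable. Two are fatal, as is any supporter on the opposite haplotype. I will also filter out inversion-heavy candidates, those retaining internal heterozygosity, and those bulk shows as inherited or cannot assess.

Leniency lets more chimeras through, so each cell needs its own cutoff. I will divide candidates with c supporters by positions with c phaseable reads and fit k1 + k2·exp(−k3(c−2)), keeping parameters nonnegative. The exponential represents error. My cutoff is the lowest c from which summed error is under 10% of the summed rate. Cells that fail to fit or decay are out.

To check the allowance, I will compare recovery of phaseable germline heterozygous deletions with and without it.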